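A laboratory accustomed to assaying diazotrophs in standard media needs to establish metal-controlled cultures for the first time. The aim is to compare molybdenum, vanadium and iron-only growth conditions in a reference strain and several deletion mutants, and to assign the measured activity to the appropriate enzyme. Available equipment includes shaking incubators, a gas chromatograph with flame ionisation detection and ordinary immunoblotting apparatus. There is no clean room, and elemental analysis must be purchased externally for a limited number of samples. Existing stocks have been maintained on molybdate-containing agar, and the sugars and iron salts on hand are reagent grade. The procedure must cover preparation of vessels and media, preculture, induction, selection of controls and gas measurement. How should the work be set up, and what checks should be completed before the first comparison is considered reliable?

Concentrate on removing molybdenum. Assuming Azotobacter vinelandii:

1. Soak dedicated plasticware overnight in 10% HCl and rinse with ultrapure water.
2. Buy high-purity sugar and iron, since Chelex removes molybdate poorly. Scavenge the medium with Mo-starved cells for an hour, centrifuge and filter. Add 1 µM molybdate, 1 µM vanadate or neither.
3. Preculture through three or four 1:100 Mo-free transfers with ammonium.
4. Wash twice, then induce nitrogen-free at 30 °C for about eight hours at matched densities.
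5. Include single-nitrogenase strains and nitrogenase-null, ammonium, uninoculated and acetylene-free controls.
6. Assay biological triplicates under 10% acetylene, measuring ethylene and ethane (down to 0.3% of ethylene) at four times.

Before comparing, buy ICP-MS on complete, flask-incubated media, aiming for unwanted Mo and V around 1 nM or below. Require reproducible linear rates, inactive negatives, and PCR and subunit-specific immunoblots matching each assignment.

Don't count the Mo-only strain (ΔvnfDGK ΔanfDGK) as a negative. In Mo-depleted vanadate medium it can match its parent's ethylene and ethane, possibly because NifDK accepts the vanadium cofactor, so ethane alone cannot identify the protein. Check against its vanadium-free culture.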